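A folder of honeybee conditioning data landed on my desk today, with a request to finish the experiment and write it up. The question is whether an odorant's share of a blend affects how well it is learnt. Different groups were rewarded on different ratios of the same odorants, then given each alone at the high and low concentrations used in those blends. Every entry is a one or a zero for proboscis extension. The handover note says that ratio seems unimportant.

The test concentrations stop at the lowest training concentration. That worries me, because ample stimulus can turn both shaky and solid memories into ones. No reanalysis will recover a difference that the scoring never captured.

Finishing therefore means new bees, at least 30 for each ratio, and an extra level for all odorants at a tenth of the old minimum. Beforehand, an independent group has to learn and discriminate them there. The factor of ten is only thinly established, so a trial run should confirm that responses neither all saturate nor all disappear.

The faintest tests go first, unrewarded and in random order, interleaved with short blend rewards. If share matters, whichever odorant dominated training should stay near the blend response as the others drop. After equal-ratio training, I would expect them to fade more nearly together.

My write-up will give exclusions and response proportions, then Cochran's Q and component-versus-blend McNemar tests at 0.05/k for k comparisons. Until then, I can say only that no difference was visible at training strength.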